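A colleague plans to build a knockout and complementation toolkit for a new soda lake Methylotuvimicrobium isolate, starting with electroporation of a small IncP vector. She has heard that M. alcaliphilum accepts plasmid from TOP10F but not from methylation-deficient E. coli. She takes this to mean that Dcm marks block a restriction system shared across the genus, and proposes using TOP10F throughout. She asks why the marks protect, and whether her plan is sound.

Borrowing a relative's DNA source is the usual shortcut, but it is unreliable in this genus. In M. buryatense, electroporating TOP10-derived DNA gives no colonies.

She has heard correctly about M. alcaliphilum, where a plasmid that works from TOP10F fails from both Dcm⁻ and Dam⁻ Dcm⁻ hosts. Methylation is the strongest candidate for the difference. Shielding from restriction is a further conjecture, however, and the hosts differ in enough other genes that DNA quality might account for it instead. That is too little to support a rule for the genus, or to predict what her isolate prefers.

She should purify her vector from TOP10F and from a deficient host such as GM272. As starting conditions, she can wash cells in autoclaved Milli-Q water, pulse at 1.8 kV in 1 mm cuvettes, and recover for 12 hours. She should run 1 µg of each together, three times, with a DNA-free control and all cells plated. I recommend building the toolkit around whichever host comes out ahead consistently.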